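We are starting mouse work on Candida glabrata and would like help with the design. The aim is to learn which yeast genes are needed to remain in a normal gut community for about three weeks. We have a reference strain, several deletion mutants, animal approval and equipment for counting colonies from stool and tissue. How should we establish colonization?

Most people would begin with antibiotics to get high counts. However, even one drug alters bacterial competitors and may let an unfit mutant persist. Begin with an untreated wild-type pilot instead.

Keep acclimated, eight-week-old female C57BL/6J mice in several filter-top cages with chow and plain water. Give one gavage of 10⁸ cells, with saline for separately caged controls. Follow stool from day 1 through day 21, then collect the cecum.

Design your plating for about 10³ CFU/g, since expecting 10⁵ would make success look like failure. Include undiluted homogenate on chromogenic Candida agar. Its detection limit is homogenate volume ÷ (plated volume × sample grams), or 200 CFU/g for 0.1 mL taken from 50 mg in 1 mL.

The local check matters because lasting carriage is documented at just one facility. Elsewhere, the yeast can disappear within 2–6 days at similar doses, or largely by two weeks at a twentieth of the dose. The reason is unknown.

Add mutants once most mice plateau and finish positive, with clean controls. Otherwise, verify viability and sensitivity before accepting clearance.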